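A vascular biologist would naturally assume that the mouse gene-deletion tool Cdh5-CreERT2 acts only in vessel lining. In skin, however, the cells sheathing nerves also express Cdh5 and lose the targeted gene, so vessels can be blamed for their defects.

Likewise, Aldh1l1-CreERT2 is known for deleting genes in astrocytes, the brain's support cells, but also reaches Schwann cells along tongue nerves, which might be presumed untouched. Both reputations came from surveys that left out the other cell type.

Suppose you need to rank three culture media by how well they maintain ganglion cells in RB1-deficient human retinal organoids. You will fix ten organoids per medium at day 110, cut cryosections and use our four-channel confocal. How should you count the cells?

Any identity stain will be working beyond the normal tissue that earned it its name, where additional lineages may qualify. SNCG, the obvious choice, corresponds to the deletion tool, and proliferating cone precursors to the overlooked nerve cells. These precursors express ganglion markers after RB1 loss, so a medium that feeds tumor growth could win even as the neuronal share drops. Neither a second ganglion marker nor an adjacent tumor map reliably prevents this. Use the following procedure, which is not yet benchmarked.

1. Stain every counting section for nuclei, SNCG, Ki67 and RXRγ.
2. If RXRγ excludes normal ganglion cells in controls, try CRX or OTX2, confirming that it labels tumor cells.
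3. Follow each cell through a z-stack, matching cytoplasm to its own nucleus.
4. Record SNCG-positive cells bearing the cone marker separately, and score Ki67 in each class.
5. Rank media by SNCG-positive, cone-negative cells per organoid.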